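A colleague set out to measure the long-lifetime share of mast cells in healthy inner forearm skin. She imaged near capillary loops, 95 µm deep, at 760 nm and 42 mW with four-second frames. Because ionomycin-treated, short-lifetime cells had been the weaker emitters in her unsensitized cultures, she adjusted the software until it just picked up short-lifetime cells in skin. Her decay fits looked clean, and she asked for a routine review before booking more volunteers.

Reset the exposure and threshold using long-lifetime cells in skin. The culture ranking flips there, with short-lifetime cells roughly 2.5 to 2.7 times brighter, so she has tuned to the easier group. Clean fits say nothing about cells that were never selected.

If four seconds just suffices for bright cells, she should start near eleven seconds at the same power and depth, then refine that from the dim cells' counts. She should also lower the threshold and image several fields both ways. A larger long-lifetime share under the new settings would show that her original tally was too low.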